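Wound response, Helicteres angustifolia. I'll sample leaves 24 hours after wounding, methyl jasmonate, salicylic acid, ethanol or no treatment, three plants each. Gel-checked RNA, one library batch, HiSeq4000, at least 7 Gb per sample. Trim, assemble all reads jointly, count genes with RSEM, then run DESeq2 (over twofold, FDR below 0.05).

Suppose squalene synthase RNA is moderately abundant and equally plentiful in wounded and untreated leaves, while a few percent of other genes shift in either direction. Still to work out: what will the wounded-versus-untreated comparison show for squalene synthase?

Squalene synthase should show a log2 fold change near zero and will almost certainly not be called differentially expressed.

Could shifts in other genes create an apparent change by altering its share of the reads? DESeq2 normalises by the median ratio across genes, so appreciable bias would need a large fraction of genes moving mostly one way. A few percent moving in either direction will barely affect that median. At 7 Gb per sample, a moderately abundant transcript will be well counted, and both groups share the assembly and library batch. Three plants per group will give some scatter, but this is very unlikely to pass both the twofold and FDR cutoffs.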